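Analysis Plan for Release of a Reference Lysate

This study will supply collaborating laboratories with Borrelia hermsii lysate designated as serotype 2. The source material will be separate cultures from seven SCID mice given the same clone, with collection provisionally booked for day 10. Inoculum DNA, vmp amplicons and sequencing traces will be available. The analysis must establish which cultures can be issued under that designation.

Accepting each culture on its best sequence match would label mixtures as pure. Switching continues without antibody selection, and we expect most day-10 cultures to contain variants alongside the founder. We will therefore bring collection forward to the earliest day with adequate yield. A serially typed pilot will begin at day 3, a choice supported only by limited evidence from immunocompetent mice. Before pooling, we will compare each culture's complete amplicon digest and trace with the inoculum's, withholding any that show extra bands or overlapping peaks.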